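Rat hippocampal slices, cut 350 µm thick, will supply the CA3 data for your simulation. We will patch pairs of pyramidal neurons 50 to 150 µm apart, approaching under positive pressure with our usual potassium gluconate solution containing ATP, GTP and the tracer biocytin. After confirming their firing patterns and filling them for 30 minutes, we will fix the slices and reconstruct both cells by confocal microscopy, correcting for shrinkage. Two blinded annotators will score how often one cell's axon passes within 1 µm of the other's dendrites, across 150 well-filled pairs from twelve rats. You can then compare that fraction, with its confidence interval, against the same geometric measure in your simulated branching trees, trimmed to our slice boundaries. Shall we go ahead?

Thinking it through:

Slicing is the biggest departure from the intact circuit, because CA3 axons travel far beyond 350 µm and many of their branches will be cut. That would bias an estimate of contact frequency in the living animal. Here, though, I will trim the simulated trees to your slice boundaries, so both sides of the comparison lose branches in the same way. Shrinkage could likewise create false proximity by compressing the depth axis, but you are already correcting for it.

Your pipettes will also expel some solution on the approach. The ATP can attract microglial processes and briefly alter synaptic transmission, which could matter if you were measuring glial contacts or synaptic strength. It is unlikely to rearrange axonal and dendritic branches spanning hundreds of micrometers during a 30-minute fill. Escaped biocytin can leave haze or faintly label neighbors near the pipette track, but it is rapidly diluted, while the patched cells are loaded directly. Reconstruction follows processes back to those two bright somata, so stray label should seldom be counted.

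The 1 µm threshold is fairly close to the optical limit. With a high-aperture objective, confocal resolution is roughly 0.25 µm laterally and 0.6 to 0.8 µm axially, and the center of a process can be located more finely than that. Some borderline calls will remain, and your two blinded annotators will reveal how often they disagree. Many close approaches will not be synapses, but I will be counting the same geometric event, so that does not affect the comparison.

As for precision, the standard error with 150 independent pairs is largest at a fraction of one half, where it is about four percentage points. That gives a 95% interval of roughly eight points either way. Similarity among pairs from the same rat may widen it somewhat, but twelve animals should still expose a substantial mismatch.

I am confident that this design supplies the measurement the simulation needs. Yes, please go ahead as planned.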